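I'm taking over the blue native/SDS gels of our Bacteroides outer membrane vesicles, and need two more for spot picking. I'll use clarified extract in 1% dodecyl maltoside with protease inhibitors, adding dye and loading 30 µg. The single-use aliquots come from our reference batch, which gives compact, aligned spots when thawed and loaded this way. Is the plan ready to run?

Proteolysis during thawing would be most people's concern, but inhibitors are already present. What catches my eye is that dissolved membranes go onto the gel almost unrefined. Non-protein material in such mixtures can drag bands out, and with vesicles, lipid is the suspected cause of smears that obscure partners. An ultrafilter wash is meant for that situation.

For it to be useful, though, there must be enough interference to damage the pattern. This very batch resolves well at the same load and with the same handling. There is no lost resolution to recover, and washing would only risk losing protein.

The plan is ready. I'll thaw the aliquots on ice, add Coomassie just before loading, run 30 µg on each gel and pick the spots as usual.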